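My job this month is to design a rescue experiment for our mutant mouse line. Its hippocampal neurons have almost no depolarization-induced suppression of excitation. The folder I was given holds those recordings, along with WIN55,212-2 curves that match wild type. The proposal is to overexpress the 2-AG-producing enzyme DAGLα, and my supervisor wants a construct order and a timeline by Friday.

The only agonist in this folder is WIN, whose high efficacy can leave even the EC50 unchanged when CB1 barely supports endocannabinoid signaling. Receptor reserve probably explains this, and we could be rescuing the wrong side of the synapse. Before ordering, I'll compare genotypes with 2-AG (0.1–10 µM) and the partial agonist THC (0.01–1 µM), evoking currents at 0.1 Hz. If both inhibit less in mutants, I'll target CB1 signaling. If both match wild type, DAGLα becomes reasonable. Reports of this masking are inconsistent, so our own recordings must decide.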